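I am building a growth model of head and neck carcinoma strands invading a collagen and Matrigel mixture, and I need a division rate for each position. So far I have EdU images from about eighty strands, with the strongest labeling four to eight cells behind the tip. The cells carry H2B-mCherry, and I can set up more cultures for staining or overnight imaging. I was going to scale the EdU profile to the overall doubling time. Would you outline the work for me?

Scaling EdU could put your divisions too far back. Cells can complete S phase as followers and advance during G2, so the least labeled position may even divide most often. Findings differ among laboratories, so establish whether this happens in your strands.

1. Score each phase by rank from the tip. Use EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells. Separating S from G2 matters most, and two-color FUCCI cannot do it.

2. Compute G2/S and M/Ki-67 alongside the raw fractions. The ratios stay constant if positions are fixed and phase durations are uniform. An increase toward the tip suggests drift. Use the raw mitotic fraction as your first estimate of relative divisions per cell.

3. Sort G2 cells by age. Give EdU for 15, 30, 60 or 120 minutes and fix at once. Labeled G2 cells left S during the pulse, and unlabeled ones left earlier. Under drift, the youngest follow the S profile and older ones gather forward. Late S cells can contaminate the youngest group.

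4. Film the nuclei and divide the divisions at each position by the cell-hours observed there. These are the rates your model needs, and prolonged mitosis cannot inflate them.

5. Align around a hundred tracks backward from division and average signed velocity relative to the moving tip. Look for forward motion in G2 and almost none earlier. Single tracks are too noisy, and unsigned speeds hide the bias.

6. Test whether the drift is sufficient. For each phase fraction ρ, solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance from the tip and each mitosis yields two cells. Estimate diffusivity D and velocity V from tracks, adding a negative velocity for G2. Set transition rates from phase durations, fit position-dependent cycle entry to your EdU profile, and compare predicted with observed mitoses.

Whether leaders actually outdivide followers depends on the S gradient, drift speed and G2 length.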